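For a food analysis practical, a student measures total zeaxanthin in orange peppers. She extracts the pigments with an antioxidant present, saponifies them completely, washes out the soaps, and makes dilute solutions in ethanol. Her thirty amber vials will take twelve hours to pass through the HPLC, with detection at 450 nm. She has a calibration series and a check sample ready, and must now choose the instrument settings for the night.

1. Most analysts would start by cooling the tray. When does that backfire?

It backfires with concentrated, very apolar esters such as zeaxanthin dipalmitate, which probably crystallize when cold. Those need 20 °C and an antioxidant.

2. Do her vials carry that risk?

They do not. Saponification has converted the esters to free zeaxanthin, and her solutions are dilute.

3. How should she proceed?

She should cool the tray as usual, to about 10 °C, to slow degradation. She can then inject her check sample periodically and quantify against her calibration series.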